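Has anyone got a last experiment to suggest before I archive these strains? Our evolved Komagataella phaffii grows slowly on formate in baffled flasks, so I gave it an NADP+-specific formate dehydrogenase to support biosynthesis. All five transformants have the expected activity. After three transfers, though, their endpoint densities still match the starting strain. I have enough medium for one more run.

Try an antioxidant, because extra NADPH on formate may generate enough reactive oxygen species to wipe out its own advantage. Run the parent and transformants with 10 mg/L butylated hydroxytoluene and, separately, with matched solvent.

Calculate the transformant-to-parent final density ratio in each condition. Keep the construct if the treated ratio convincingly exceeds both one and the untreated ratio. If everything improves equally, you have only eased background stress.

This effect is thinly documented and labs get differing results, so check your cells' oxidant levels with dichlorofluorescin diacetate during the same run.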